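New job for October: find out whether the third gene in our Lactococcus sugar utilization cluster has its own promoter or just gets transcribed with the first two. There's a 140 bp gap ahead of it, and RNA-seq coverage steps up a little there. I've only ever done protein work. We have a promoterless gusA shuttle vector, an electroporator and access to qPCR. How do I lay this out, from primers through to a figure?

I'd test the gap for promoter activity with gusA and check cotranscription by RT-PCR, since both can be true.

In week one, design primers for the gap plus about 150 bp of gene two, ending before gene three's ribosome binding site if the vector supplies one. Use roughly 20 matching bases, plus restriction sites and a few spare end bases. Also amplify the cluster's main promoter as a positive control and an internal coding fragment as a negative.

In week two, clone in E. coli, sequence, and electroporate these and the empty vector into glycine-grown Lactococcus (typically 2 kV, 25 µF, 200 ohms, 2 mm cuvette). Desalt the DNA to prevent arcing.

In week three, grow three transformants each on glucose and on the cluster's sugar, since glucose may repress the promoter. Assay mid-log cells with p-nitrophenyl glucuronide at 405 nm, normalizing initial rates to cell density. On wild-type RNA, run RT-qPCR within genes two and three and across the gap, with no-RT controls.

In week four, draw the gene map under the RNA-seq coverage, with GusA and qPCR plots below. Activity well above both negatives supports an internal promoter, while a junction product shows cotranscription. Follow up with 5' RACE to locate the start.

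A reading near the negatives is unresolved, because inserts can change the vector's background. In that case, assay the same fragment with its likely -10 element mutated (for example, TATAAT to TTTAAT) alongside the original. A reproducible drop supports a weak promoter; a distinct RNA end with no drop suggests processing, though you may have missed the promoter.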